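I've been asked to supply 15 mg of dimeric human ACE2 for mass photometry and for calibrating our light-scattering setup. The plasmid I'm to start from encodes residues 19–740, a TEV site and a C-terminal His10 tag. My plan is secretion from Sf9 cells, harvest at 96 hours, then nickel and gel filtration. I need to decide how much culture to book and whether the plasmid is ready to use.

The thing to notice is that I'd be hanging a C-terminal tag on a carboxypeptidase. This ectodomain chews off its own His tag while it sits in Sf9 medium. I would get normal secretion, a faint anti-His band and very little on nickel, and I'd probably waste weeks blaming expression.

Does anyone need catalysis? No, these are mass measurements. They do need the dimer, so I can't shorten it to residues 19–615, which lacks the neck. That points to T371W, which blocks the substrate pocket, keeps the tag on and still dimerizes. Its slight remaining activity doesn't matter here.

If someone later wants working enzyme, I'll make a separate wild-type batch with 1 mM EDTA added at infection and restore zinc before assays. That gives 1 mg/L at best, so this order would take at least 15 litres. Nor should I add EDTA to the mutant for insurance, since its yield would fall just as far.

I'll make T371W first, count on roughly 10 mg/L, and book two litres without EDTA.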